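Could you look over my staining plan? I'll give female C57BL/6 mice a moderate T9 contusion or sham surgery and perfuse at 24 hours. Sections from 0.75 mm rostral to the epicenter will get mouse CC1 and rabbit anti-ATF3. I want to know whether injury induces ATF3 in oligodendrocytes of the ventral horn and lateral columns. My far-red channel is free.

Put goat anti-SOX10 in far-red, and require it alongside CC1 in the ventral horn. A day after contusion, neurons there give a CC1 signal that shams lack, so neuronal ATF3 could look like induction in oligodendrocytes. SOX10 should screen them out, though that remains to be shown. Omit only CC1 on adjacent injured sections, and if its channel still shows signal, claim lineage identity only. Score the lateral columns separately with CC1 and an injured no-primary control. Report unconfirmed ventral horn cells as unresolved and possibly neuronal.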